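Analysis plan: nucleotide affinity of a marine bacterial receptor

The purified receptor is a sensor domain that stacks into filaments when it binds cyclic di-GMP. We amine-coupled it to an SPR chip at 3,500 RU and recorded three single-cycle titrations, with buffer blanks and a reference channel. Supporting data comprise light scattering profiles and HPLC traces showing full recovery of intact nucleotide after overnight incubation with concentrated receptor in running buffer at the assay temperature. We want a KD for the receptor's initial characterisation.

We will use the existing titrations and a standard kinetic analysis.

A crowded surface can make affinity look too weak when ligand binding assembles neighbouring proteins into an enzyme that cuts the ligand. The departing fragments are then counted as dissociation. This receptor does assemble, but the HPLC traces show that it leaves its nucleotide intact under our conditions. There is no turnover to inflate the off-rate, so we do not need a non-cleavable analogue or a density series to remove it.

1. We will subtract the reference channel and buffer blanks from each titration.
2. We will fit each cycle to a 1:1 model and calculate KD = koff/kon.
3. We will compare the fitted maximum response with the expected value, which is immobilised RU × ligand mass/protein mass.
4. We will inspect the residuals and make the routine checks for mass transport and avidity.

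If those checks are satisfactory, we will report the mean KD and its spread across the three runs, together with the buffer, temperature and coupling level.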